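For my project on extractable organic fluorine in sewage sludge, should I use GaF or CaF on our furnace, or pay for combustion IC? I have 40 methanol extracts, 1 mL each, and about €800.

I'd run all 40 by GaF and spend the money on combustion IC for a few of them. GaF is considerably more sensitive than CaF, which matters for sludge extracts, and €800 is unlikely to cover 40 commercial analyses. Get a quote and minimum volume first, and keep about €300 for tubes and reagents.

For the furnace work, I'd start like this:

- Use the 211.248 nm line with a zirconium-coated platform and pyrolysis near 500 °C. Optimize the gallium and modifier amounts on a pooled extract. Scan vaporization from about 1200 to 1550 °C and use the lowest setting that forms GaF efficiently from both standards and extract, since extra heat increases interference from any coextracted calcium or phosphate. Expect around 1300 °C for fluoride, though organic fluorine may differ.
- Take about 200 µL of each extract and dilute it 1:1 with water, which makes dispensing easier. That covers triplicate 20 µL injections and a spike, leaving most for repeats or combustion IC.
- Match the methanol content in your standards, and compare fluoride with PFOA, PFOS and a short-chain compound such as TFA. Response varies between compounds, and volatile ones can be lost during drying and pyrolysis, which is the method's main weakness.
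- Run extraction blanks and check spike recovery, using further dilution or standard additions if it falls outside roughly 80 to 120%.

Then send perhaps four to six extracts spanning your range, including a blank, to see how far the furnace results are biased.

Combustion IC for everything is better if you need close comparison with published fluorine mass balances and a university partner will do it for about €20 a sample. CaF is worth trying only if concentrations prove high and you have stubborn spectral interference at the GaF line.

Before using any extract, check whether your preparation removed inorganic fluoride, because all three methods count it and methanol alone doesn't guarantee its exclusion. Take fluoride-spiked sludge through the procedure, and if it carries over, add a weak anion exchange cleanup or measure and subtract it. Keep the vials cold, tightly capped and free of PTFE liners, and weigh them now so you can correct for evaporation.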